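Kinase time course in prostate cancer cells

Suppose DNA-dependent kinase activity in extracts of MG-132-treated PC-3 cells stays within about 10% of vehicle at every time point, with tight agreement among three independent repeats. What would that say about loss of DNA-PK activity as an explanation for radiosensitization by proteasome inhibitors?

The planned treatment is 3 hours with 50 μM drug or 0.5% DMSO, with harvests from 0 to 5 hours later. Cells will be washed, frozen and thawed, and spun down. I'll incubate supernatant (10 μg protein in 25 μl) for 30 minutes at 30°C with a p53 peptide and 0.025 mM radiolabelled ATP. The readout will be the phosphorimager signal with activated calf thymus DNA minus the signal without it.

Let's follow the enzyme from dish to screen. DMSO can perturb cells, but 0.5% is mild and matched. Washing removes MG-132, so we could miss direct, reversible kinase inhibition, though a peptide aldehyde is an unlikely kinase inhibitor, and any degradation or cleavage of DNA-PK would persist. Washing also discards detached cells, but hiding a large loss would require obvious detachment, unlikely this early.

Freezing and thawing can release DNA fragments that activate our blank, while spinning removes chromatin-bound enzyme. Either could shift the difference signal, but would have to cancel a real loss almost exactly at every harvest. That is implausible.

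The peptide can serve other kinases, but subtraction removes most of their contribution, and calf thymus DNA chiefly activates abundant DNA-PK. The label is just a tracer. Our ATP amounts to about 625 pmol, so exhaustion could flatten differences. It would have to be severe, and a half-extract reaction would reveal it.

We would therefore read the flat course as good evidence against loss of DNA-PK activity explaining radiosensitization in PC-3 cells over this window. Because we supply the DNA ends, that conclusion covers activatable kinase, leaving recruitment to cellular breaks and other repair steps open.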